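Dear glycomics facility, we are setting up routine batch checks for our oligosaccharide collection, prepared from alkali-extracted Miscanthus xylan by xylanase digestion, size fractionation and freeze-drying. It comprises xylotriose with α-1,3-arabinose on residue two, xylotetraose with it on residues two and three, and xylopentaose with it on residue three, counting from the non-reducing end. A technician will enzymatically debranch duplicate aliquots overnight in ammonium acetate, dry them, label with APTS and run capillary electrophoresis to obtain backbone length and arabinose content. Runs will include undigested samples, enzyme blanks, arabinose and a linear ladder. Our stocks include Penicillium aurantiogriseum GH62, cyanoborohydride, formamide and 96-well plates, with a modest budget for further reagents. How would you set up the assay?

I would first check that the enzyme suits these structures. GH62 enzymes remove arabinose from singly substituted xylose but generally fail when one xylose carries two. That covers the isolated branches on your triose and pentaose. Does it also cover two branches side by side? The enzyme must bind the backbone around its target, and in your tetraose either target has a bulky neighbour that could prevent binding. Both arabinoses might then survive, even with more enzyme or time. Results with adjacent substitutions are mixed, so this needs checking under your conditions.

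The consequence would be misleading: two compounds would digest properly, suggesting a sound assay, while good tetraose would appear too long and short of arabinose.

I would spend part of the budget on GH51, which depends less on fitting the backbone into a cleft. Digest about one nanomole overnight with GH51 and a separate aliquot with GH62, then dry, label and run them with your listed controls. Verify first that GH51 shifts the tetraose to the linear xylotetraose position and releases two equivalents of arabinose. Take batch values from that complete digest, and do not fail a batch for resisting GH62 alone.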